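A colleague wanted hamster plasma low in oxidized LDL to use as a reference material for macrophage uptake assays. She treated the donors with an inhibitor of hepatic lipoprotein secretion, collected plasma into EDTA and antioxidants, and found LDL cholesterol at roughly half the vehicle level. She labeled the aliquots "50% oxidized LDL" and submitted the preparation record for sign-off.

The label is not yet supported. Oxidized LDL depends on LDL concentration multiplied by oxidation per unit, so doubling the latter would leave these aliquots at 100%. Such cancellation can occur in mice, although evidence is limited and hamsters need their own check.

She should compare equal volumes of treated and vehicle plasma by E06 immunoassay for oxidized phospholipids, with native and oxidized LDL standards. The label should reflect signal per mL, without dividing by apoB. If no decrease exceeds assay and donor variation, she may need to suppress oxidation as well.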